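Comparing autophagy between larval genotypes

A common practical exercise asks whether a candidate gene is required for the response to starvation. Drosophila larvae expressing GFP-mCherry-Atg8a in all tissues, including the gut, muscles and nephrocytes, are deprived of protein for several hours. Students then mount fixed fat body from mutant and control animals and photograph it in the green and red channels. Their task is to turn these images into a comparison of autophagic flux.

Count red-only puncta per unit area at a fixed threshold, average per larva, and take lower counts in mutants as evidence of reduced flux. This conventional scoring is appropriate because the mounted tissue is fat body, which forms large, distinct labelled vesicles.

Garland nephrocytes would need different treatment. They seem to clear the reporter too rapidly for counting, so a drop in whole-cell GFP relative to controls is read as more autophagy. Reports on that approach are mixed, so check it with Tor and Atg5 knockdowns if you ever image those cells.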